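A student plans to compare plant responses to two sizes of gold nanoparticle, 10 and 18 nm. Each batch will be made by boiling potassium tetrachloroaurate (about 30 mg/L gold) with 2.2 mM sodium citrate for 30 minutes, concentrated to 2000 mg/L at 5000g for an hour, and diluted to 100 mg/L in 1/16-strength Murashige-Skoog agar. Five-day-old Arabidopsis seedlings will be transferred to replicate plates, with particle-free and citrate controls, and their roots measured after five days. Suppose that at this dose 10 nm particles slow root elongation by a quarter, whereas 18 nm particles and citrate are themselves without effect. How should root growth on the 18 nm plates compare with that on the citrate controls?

The main question is whether the 18 nm preparation brings anything onto the plates that the citrate control lacks. Unreacted gold is the obvious candidate, since dissolved gold can inhibit roots at micromolar concentrations and the particles are not washed.

The synthesis contains about 0.15 mM gold and 2.2 mM citrate, roughly a fourteenfold excess of reductant. Thirty minutes of boiling under these conditions should bring reduction close to completion. Centrifugation then concentrates the particles but leaves dissolved gold at its original concentration, and dilution from 2000 to 100 mg/L lowers that twentyfold. If 1% of the gold remained unreacted, the plates would receive about 0.015 mg/L, or 0.08 µM. Reaching even 1 µM would require about 13% to escape reduction, which is unlikely in a normal preparation. Metallic gold also should not dissolve appreciably in dilute plant medium over five days.

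A second possibility is that the 18 nm batch contains enough small particles to inhibit growth. Citrate preparations typically have a size spread of roughly 10–15%, putting 10 nm particles far into the tail, and their low mass makes their share of the dose smaller still. Centrifugation also favours recovery of the larger particles. Since a full 100 mg/L of 10 nm particles slows growth by only a quarter, such a trace should have no detectable effect. The stated recipe will need some adjustment to produce two distinct sizes, so each batch should be sized before use.

Roots on the 18 nm plates should therefore grow essentially as much as those on the citrate controls, and both should match the particle-free controls. Only the 10 nm plates should show slower elongation, at about 75% of the control value.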